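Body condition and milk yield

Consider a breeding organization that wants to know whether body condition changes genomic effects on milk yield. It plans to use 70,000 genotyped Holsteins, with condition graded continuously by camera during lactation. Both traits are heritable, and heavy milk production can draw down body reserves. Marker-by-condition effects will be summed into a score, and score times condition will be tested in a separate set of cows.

The product should use the additive genomic score for condition. If yield substantially modifies genetic effects on condition, recorded condition contains g×yield, with g a genetic value. The interaction score captures g, so their product contains roughly g²×yield and falsely identifies condition as the modifier.

Use 80% of the cows for a marker-by-condition scan of yield and an additive scan of condition. In the rest, calculate yield's additive and interaction scores, S_add and S_int, and condition's score, S_E. Test the product in

yield ~ S_add + condition + S_int + S_int×S_E + covariates.

Repeat with the traits reversed, correcting for two tests. Significance one way favors that direction without establishing it.

The algebra applies to any species, but error rates from simulations on human genotypes need not carry over to closely related cattle. Simulate no interaction and each one-way interaction on the herd genotypes, matching heritabilities, correlation, skew and residual variance, and run both products both ways. The organization should leave the direction open unless false positives are near 5% and both tests have useful power.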